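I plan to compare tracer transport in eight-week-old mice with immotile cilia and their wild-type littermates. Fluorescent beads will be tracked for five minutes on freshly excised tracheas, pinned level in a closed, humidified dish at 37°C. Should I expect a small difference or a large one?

Best answer: Knocking out one driver of movement can have deceptively little effect if another keeps things moving. In anesthetized mice, exhalation can maintain about 80% of normal clearance despite immotile cilia. That share isn't a subtractable constant, so intact animals are best given tracer and imaged directly after euthanasia at 37°C. Results differ among labs, and anyone using whole mice should check theirs.

Such masking needs air flowing along the airway, however, and a trachea in a closed dish has none. Cilia are your only source of sustained, directed transport.

Expect a large difference. Wild-type beads should travel toward the laryngeal end, while mutant beads should show almost no directed movement. Run it as planned and compare net bead velocities.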